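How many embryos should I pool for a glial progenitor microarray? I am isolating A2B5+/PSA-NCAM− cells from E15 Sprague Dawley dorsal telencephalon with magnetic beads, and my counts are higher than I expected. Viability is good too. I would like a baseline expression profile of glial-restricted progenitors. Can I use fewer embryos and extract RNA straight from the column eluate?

Don't cut back yet, because your count probably overstates progenitors four- to fivefold. In this tissue, most A2B5+/PSA-NCAM− cells are postmitotic neurons, and they would dominate your array. More columns or FACS on those markers would keep them while reporting high purity. You can remove them through their weaker adhesion and poor survival in progenitor medium.

1. Sort as before and stain a sample for βIII-tubulin. Estimate progenitor yield as total cells × the negative fraction, and plan embryo numbers from that.
2. Put the cells on fibronectin/laminin at 37°C in serum-free DMEM/F12 plus N2-type supplements and 10 ng/mL bFGF. Serum makes astrocytes. Using PDGF-AA instead of bFGF keeps neurons alive while progenitors all but vanish.
3. Culture for about seven days with two passages, discarding anything unattached. This is the step that purifies them.
4. Restain a sister culture. Finding no neurons among 300 cells puts contamination below about 1% with 95% confidence. If you see some, consider a further passage.
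5. Check that the cells have A2B5, nestin and Sox2, but no Olig2, PDGFRα, NG2, O4, CD44 or GFAP.
6. Stem cells could pass that panel, so differentiate spare wells for six days. You should get GalC+ oligodendrocytes in 1 ng/mL PDGF-AA with T3 and T4 (about 45–50 nM each), and GFAP+ astrocytes in 2% fetal bovine serum. In 10 ng/mL NT-3 with 100 nM retinoic acid, only an unsorted control should make neurons.
7. Rinse and lyse, using the same culture duration and passage number for every replicate.

The evidence behind this is narrow, so rely on your own stains. Transcriptome stability in culture is untested, so report the cells as culture-expanded. If you need their state in the embryo, pilot single-cell sequencing or RNA-compatible fixation followed by sorting for βIII-tubulin-negative cells.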